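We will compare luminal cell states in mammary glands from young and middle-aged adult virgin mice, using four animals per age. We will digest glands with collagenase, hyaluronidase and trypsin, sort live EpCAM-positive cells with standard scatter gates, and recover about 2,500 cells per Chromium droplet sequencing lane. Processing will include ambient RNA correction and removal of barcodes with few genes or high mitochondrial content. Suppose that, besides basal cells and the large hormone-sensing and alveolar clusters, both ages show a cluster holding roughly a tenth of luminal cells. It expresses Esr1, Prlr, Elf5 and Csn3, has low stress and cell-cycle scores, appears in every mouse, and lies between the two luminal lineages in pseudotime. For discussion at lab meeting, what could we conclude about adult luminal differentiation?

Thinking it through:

Esr1 and Prlr mark hormone-sensing cells, while Elf5 and Csn3 mark the alveolar lineage, so a cluster expressing all four suggests an intermediate or bipotent state. That interpretation holds only if each barcode represents one cell.

Ambient RNA is an unlikely explanation, because it spreads across droplets rather than creating a distinct group, and it has been corrected. Damage and proliferation are also unlikely, given the mitochondrial filter and low stress and cycle scores. Random co-encapsulation runs at about 0.8 percent per thousand recovered cells, or 2 percent here. At most half of those doublets would pair the two luminal types, giving about 1 percent, far short of a tenth.

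That calculation, however, treats cells as entering droplets independently. Hormone-sensing and alveolar-lineage cells are direct neighbors in the duct, joined by tight junctions and desmosomes, and any pair surviving digestion enters as one particle however lightly the lane is loaded. Trypsin and scatter gates reduce such pairs, but compact ones can pass. They would be live, EpCAM-positive and rich in detected genes, so the stated filters would retain them. They would recur in every mouse at both ages because the anatomy and digestion are shared. Their summed profiles would also fall between the parent clusters, exactly where pseudotime would place a transition. A real intermediate might have genes of its own and ordinary RNA content, but neither has been shown.

The conclusion for lab meeting is that the two luminal lineages are recovered, while the bridging cluster does not yet establish a progenitor or transition. Undissociated pairs are a serious risk, though these data cannot say how much of the cluster they explain. First compare it with simulated hormone-sensing and alveolar doublets, looking for elevated transcript counts and an absence of unique genes. Then stain intact sections for estrogen receptor, ELF5 and a membrane marker. An intermediate state becomes credible if individual cells carry both lineage markers at something near the predicted tenth.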